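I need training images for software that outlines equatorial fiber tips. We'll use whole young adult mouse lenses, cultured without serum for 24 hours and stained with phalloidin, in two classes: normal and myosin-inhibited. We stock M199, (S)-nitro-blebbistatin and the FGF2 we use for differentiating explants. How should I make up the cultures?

Start by asking whether anything added to sustain the tissue also shapes what you'll image. Such an ingredient can distort a reference in either direction, and a dose designed to provoke change says little about preserving it. FGF2 is that ingredient here. Omit it and your software learns extra protrusions and deformed hexagons as normal. Overdo it and it learns compressed tips.

Intact lenses need about 1 ng/mL, a hundredth of the explant dose. Even 5–25 ng/mL further suppresses protrusions and tightens packing. Add 10 µL of 1 µg/mL FGF2 to 10 mL of M199 containing 0.1% BSA, glutamine and antimicrobials. Use 40 µM nitro-blebbistatin, as 50 makes fibers abnormal, and match the solvent. Even this FGF2 dose may reduce lamellipodia somewhat, so check your normal class against freshly fixed lenses before labeling it.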